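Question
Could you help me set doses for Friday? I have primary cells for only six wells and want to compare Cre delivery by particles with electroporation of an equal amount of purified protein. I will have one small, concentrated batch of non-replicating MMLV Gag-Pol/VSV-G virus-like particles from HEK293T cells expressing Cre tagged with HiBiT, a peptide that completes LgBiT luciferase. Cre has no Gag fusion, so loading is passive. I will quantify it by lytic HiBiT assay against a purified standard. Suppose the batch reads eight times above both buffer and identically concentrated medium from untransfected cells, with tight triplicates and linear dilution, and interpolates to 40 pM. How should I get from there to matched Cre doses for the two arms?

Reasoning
The tempting calculation is that 40 pM means 4 fmol per 100 microlitres, so I electroporate 4 fmol. But the instrument measures light. To call that delivered Cre, I need the light to come from the tag, and the tagged protein to be inside particles.

Tight triplicates and linear dilution establish neither, because any soluble source of signal would dilute linearly. The untransfected medium rules out serum and ordinary secretions, but it contains no viral particles. Concentrated particles could hold viral protein at thousands of times 40 pM, and LgBiT can be activated by peptides that bind much more weakly than HiBiT. Even feeble complementation by something in Gag-Pol could therefore supply this reading. I don't know that it does, but with passive loading and only an eightfold margin, I can't dismiss it.

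Real Cre could also be outside the particles, released by damaged producer cells and carried through concentration. The untransfected blank misses that too. Incomplete lysis would cause an underestimate, though the detergent assay makes me less worried about this. Enclosed Cre in vesicles is harder to distinguish, but I can accept it as part of the preparation.

Would the nominal dose even be informative? Four femtomoles in a 20 microlitre electroporation is 200 pM, or roughly a hundred molecules per picolitre cell at full equilibration. Protein electroporation usually uses something near micromolar concentrations, so a negative result would be unsurprising, and I have no wells to spare.

I would not set doses from 40 pM yet. Before Friday I would make a small parallel particle preparation with untagged Cre, matched for capsid content, as the blank. I would read both after protease treatment, with and without detergent during digestion, stopping the protease before adding LgBiT. The protected signal above that blank gives my concentration, and multiplying by the volume per well gives the purified dose, with three wells per arm.

If no clear excess remains, or the blank cannot be ready, I have no defensible matched dose, and I would keep the primary cells for later.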